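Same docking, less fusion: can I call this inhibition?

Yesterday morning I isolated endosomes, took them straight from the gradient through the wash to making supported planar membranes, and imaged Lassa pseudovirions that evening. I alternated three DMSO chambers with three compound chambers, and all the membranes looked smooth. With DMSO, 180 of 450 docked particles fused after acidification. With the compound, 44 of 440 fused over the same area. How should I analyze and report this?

Compare the compound's fusion efficiency directly with that of your DMSO control from the same evening. The ordinary reading holds here, and the compound reduced fusion in your assay.

Docking without fusion can mislead when endosomes have been stored at −80 °C, because thawed material can form malformed membranes that bind particles but do not let them fuse. In that case the vehicle chambers fail too. Your endosomes went straight from isolation into membranes and were never frozen, and your smooth membranes and working control agree with that. Aging during storage does not enter into it either.

1. Calculate efficiency as fused divided by docked. DMSO gives 180/450 = 0.40, and the compound gives 44/440 = 0.10.
2. Calculate inhibition as 1 − (treated efficiency / control efficiency). That is 1 − (0.10/0.40) = 0.75, or 75%, with no adjustment needed.
3. Work out the efficiency of each chamber separately and plot all six values. Particles in a chamber share one membrane and one buffer exchange, so pooled counts alone can overstate your precision.
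4. Report docking alongside fusion. Provided that you added equal amounts of virus, 450 and 440 particles over equal areas suggest that the compound acts after attachment. They do not identify its target.
5. State the compound concentration, the DMSO percentage, the trigger pH and the observation time, and use the same scoring rules for both groups.
6. Repeat the experiment with independent isolations, since these chambers are technical replicates. Add a concentration series if you want to measure potency.

For now, you can write that the compound lowered fusion efficiency by about 75% relative to matched vehicle in one endosome preparation, with no evident change in docking. You have no reason to discard these data or to run a storage test before using them.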